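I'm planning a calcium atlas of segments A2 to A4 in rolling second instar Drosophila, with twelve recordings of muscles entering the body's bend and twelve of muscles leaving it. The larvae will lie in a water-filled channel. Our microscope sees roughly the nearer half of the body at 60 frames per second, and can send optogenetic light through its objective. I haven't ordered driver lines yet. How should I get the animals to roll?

Start from the fact that your light source and your detector share a viewpoint. A trigger that tells an animal where it came from can set the orientation of the response, and a detector with limited reach will then keep meeting the same portion of it.

Each of your recordings will catch muscles either shortening into the bend or lengthening out of it. The obvious drivers target nociceptors, which report location, so one half of the atlas would fill much faster than the other. You might guess that withdrawal from harm would favor relaxation, but the direction is the reverse.

Larvae roll toward the side of nociceptive input. With light through the objective, expect contraction in roughly four of every five rolls, probably because the near nociceptors get the stronger stimulus. A nociceptor driver therefore suits your entering set, which should take about fifteen rolls, but the leaving set would take about seventy. Order a driver for the downstream Goro command neurons as well, since activating them gives both views, and find their proportions in a pilot. Log the trigger, rotation direction and visible phase separately for every roll before exclusions, and build the two halves of the atlas separately.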